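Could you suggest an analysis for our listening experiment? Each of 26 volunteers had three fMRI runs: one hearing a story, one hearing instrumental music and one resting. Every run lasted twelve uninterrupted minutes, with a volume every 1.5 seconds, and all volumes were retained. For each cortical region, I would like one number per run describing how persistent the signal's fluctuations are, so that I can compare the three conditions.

Ordinary detrended fluctuation analysis of each whole run will do. Joining short, phase-locked BOLD segments generally raises the exponent above the intact task value, which makes a similarly segmented resting reference necessary. Your conditions each fill a continuous run of equal length, so nothing gets joined and intact rest is the right reference.

Cumulatively sum each demeaned regional series, remove quadratic trends within windows of size s, and calculate the root-mean-square residual F(s). Fit the slope of log F against log s over a shared straight range, then compare conditions directly within each region.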